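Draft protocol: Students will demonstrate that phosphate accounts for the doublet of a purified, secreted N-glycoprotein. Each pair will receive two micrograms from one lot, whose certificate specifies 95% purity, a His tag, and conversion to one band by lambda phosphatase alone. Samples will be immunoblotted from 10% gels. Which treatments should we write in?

Comments: Two modifications share this molecule, and in such cases one may obscure the other's removal. Some glycoprotein doublets merge only when PNGase F accompanies phosphatase, so an unchanged pair is inconclusive even with active enzyme. For that to matter, however, the shift must be hidden while the glycans are attached. This lot merges with them in place, so a simple digest will serve.

1. Divide the protein among mock, phosphatase, and phosphatase with inhibitors.
2. Incubate all three under the certificate's conditions.
3. Blot them in neighbouring lanes.
4. Check that only the uninhibited enzyme gives one band, carrying about the signal of the original two.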